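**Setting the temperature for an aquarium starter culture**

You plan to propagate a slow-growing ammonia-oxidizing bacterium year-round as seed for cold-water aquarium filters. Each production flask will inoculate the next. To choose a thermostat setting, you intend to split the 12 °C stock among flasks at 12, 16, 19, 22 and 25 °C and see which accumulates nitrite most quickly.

**What can go wrong.** The quickest first flask does not establish which setting will support months of propagation. A cold-adapted soil archaeon in pure culture can oxidize ammonia fastest at a temperature where it then slows with each transfer, and can nearly cease after one transfer a few degrees higher. Whether aquarium bacteria do this is unsettled, so regard your first ranking as provisional.

**What to do.**

1. Run the comparison in triplicate, taking rates from the straight sections of semi-log nitrite plots.
2. Retain the leading set and its warmer neighbour. Reseed each at its own temperature, starting with 20% v/v of well-mixed culture at 600–700 μM nitrite.
3. Aim initially for three passages in all, and compare the rates in order. Continue the 12 °C stock in the same way, since slowing there too points to medium or handling.
4. Abandon any setting where rates keep sliding, and bring in the next cooler one.

Set the production thermostat to the fastest temperature at which successive flasks maintain their rate.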